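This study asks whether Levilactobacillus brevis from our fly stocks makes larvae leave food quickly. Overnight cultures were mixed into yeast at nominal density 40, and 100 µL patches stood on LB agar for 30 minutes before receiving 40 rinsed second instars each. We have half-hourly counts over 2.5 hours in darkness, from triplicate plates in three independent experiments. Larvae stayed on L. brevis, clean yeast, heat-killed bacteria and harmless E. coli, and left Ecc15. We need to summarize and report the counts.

The usual analysis compares the fraction of larvae off the food with the clean-yeast control and reads a lack of departure as a lack of rapid avoidance. That reading can fail when overnight bacteria sit on plain agar or agarose, where even Ecc15 does not repel, apparently because the cells need fresh nutrients to resume metabolism. These patches, however, rested on LB agar, and larvae left the Ecc15 prepared alongside them. The concern does not apply, so the standard analysis will proceed on the existing counts.

1. For each plate and time, we will divide the number of larvae off the food by the number added.
2. We will average the triplicate plates within each experiment. The three independent experiments will be the units of replication, because larvae sharing a plate are not independent.
3. We will plot the full time course for every treatment, showing each experiment separately so that any late rise is visible.
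4. At 2.5 hours, we will subtract the clean-yeast fraction from the L. brevis fraction within each experiment. We will report the mean difference with an approximate 95% interval, calculated as the mean ± 4.30 × the standard deviation of the differences ÷ √3. The upper limit indicates how large an effect remains plausible.
5. We will present the Ecc15 contrast in the same way to show the size of a real escape response. The heat-killed and E. coli treatments will appear beside it as negative controls.
6. We will state the substrate, rest period, density, larval stage and observation window with the result.

Provided the interval excludes substantial departure, the report will conclude that this isolate caused no rapid escape under these conditions. That is a credible outcome, because nutrient agar does not make every bacterium repellent. We will make no claim about slower avoidance or other assays.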